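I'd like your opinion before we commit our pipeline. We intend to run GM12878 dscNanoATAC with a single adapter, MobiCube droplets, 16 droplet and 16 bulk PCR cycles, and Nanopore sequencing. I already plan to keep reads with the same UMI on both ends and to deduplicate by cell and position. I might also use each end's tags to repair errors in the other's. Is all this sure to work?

Your retention and deduplication plan works for these libraries. Expect the UMI to be repeated in roughly four fifths of the reads that show two barcodes. Those amount to about half of everything usable, so keeping them is your most important choice. The repair idea is different, because its benefit remains unproven for both barcodes and UMIs.

A repeated UMI doesn't guarantee a good read, either. The insert must align once, and one that runs on into its own reverse complement is still an artifact.

I would proceed as follows.

1. Examine about 100,000 reads before filtering on clipping. You should see varied UMIs, agreeing far more often within reads than after shuffling within cells.
2. Drop reads with no whitelisted barcode or with conflicting barcodes. Admit matching, nonmatching and single-barcode reads.
3. Select primary alignments with mapping quality of 30 or more and fewer than 150 bases each of soft and hard clipping.
4. Deduplicate using umi_tools with --per-cell and --ignore-umi.

Commit that version, and leave tag repair out until you have validated it separately.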